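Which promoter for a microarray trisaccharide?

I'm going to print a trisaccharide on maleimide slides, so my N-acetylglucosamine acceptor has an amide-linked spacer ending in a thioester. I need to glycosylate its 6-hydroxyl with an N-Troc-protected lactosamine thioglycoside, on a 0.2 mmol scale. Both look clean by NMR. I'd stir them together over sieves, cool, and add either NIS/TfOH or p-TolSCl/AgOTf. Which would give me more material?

Best answer: Combining the sugars and adding promoter last is standard practice, but with your pair it delivers little product with either reagent system. Attack on the thioester is one possible explanation, though it is unproven. What raises the yield to around 70% is letting p-TolSCl/AgOTf consume the donor before any acceptor is present.

1. Give the donor alone 30 minutes at room temperature in dry dichloromethane (2 mL) with freshly activated 4 Å sieves (100 mg).
2. At −78 °C, deliver AgOTf (0.6 mmol) in 1:1 ether/dichloromethane (0.5 mL) straight into the liquid, avoiding the glass.
3. After five minutes, add p-TolSCl (0.2 mmol) from a microsyringe.
4. Confirm by TLC that the thioglycoside has disappeared. This is the step to be strict about.
5. Now trickle in the acceptor (0.18 mmol) in dichloromethane (0.5 mL).
6. Let the bath reach −20 °C over an hour. When no acceptor remains, quench with diisopropylethylamine (100 µL), filter through Celite, and purify your trisaccharide.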